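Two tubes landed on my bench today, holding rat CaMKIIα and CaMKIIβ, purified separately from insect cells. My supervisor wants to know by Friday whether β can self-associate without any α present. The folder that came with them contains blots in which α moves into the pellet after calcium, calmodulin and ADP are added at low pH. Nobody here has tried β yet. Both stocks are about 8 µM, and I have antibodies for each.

Before copying the α conditions, I should ask whether they would collect what β makes. The usual 16,000 × g would leave most β clusters in the supernatant. Its longer linkers may give smaller or less dense assemblies, although that explanation is inferred from pelleting. I could end up reporting that β does nothing, with a perfect α lane beside it. I need 100,000 × g.

This is my order of work.

1. I pre-clear both stocks at 100,000 × g, 4 °C, for 45 min. Anything gentler could leave aggregates for the assay spin to find.
2. I set up each isoform alone at 0.5 µM in low-salt buffer at pH 6.4, adding 10 mM MgCl2, 1 mM ADP, 2 mM CaCl2 and 1 µM calmodulin, and wait 5 min at room temperature.
3. Alongside, I prepare pH 7.4 controls with EGTA, omitting the ADP, calcium and calmodulin.
4. I spin matched volumes at 100,000 × g, 4 °C, for 30 min, and put parallel reactions through 16,000 × g, with α as the positive control.
5. I load the same share of every pellet and supernatant, and divide each pellet signal by their sum. My table will list induced and control fractions and their ratio across replicates.

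Will the hard spin bring down unclustered holoenzymes? It will bring down some, but I can measure that background, and I have no way to correct for clusters left behind. This force is only a working choice, so if our rotor pellets most of the control, I will recheck the protein and try less time.

If β rises over background at both forces, it forms large clusters. If it rises only at the higher one, it still self-associates, probably into smaller or looser structures. A response below that of α is what I should expect, and it would still count as a yes.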